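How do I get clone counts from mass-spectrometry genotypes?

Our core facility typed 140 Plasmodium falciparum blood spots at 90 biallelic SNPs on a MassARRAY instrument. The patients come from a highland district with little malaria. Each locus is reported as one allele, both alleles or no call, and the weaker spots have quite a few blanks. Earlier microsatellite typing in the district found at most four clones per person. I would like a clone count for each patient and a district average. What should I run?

Best answer: Use THE REAL McCOIL's categorical method with maxCOI, the upper bound on clone number, set to 4 to match your microsatellites. Keep the starting value, M0, within that bound, for example at 2.

A roomy bound such as 15 or 20 looks harmless, since homozygous calls ought to exclude large counts. At low transmission, however, a single-clone sample with no heterozygous calls can occasionally land near the bound and inflate your average. Samples with many blanks or mostly minor alleles are particularly vulnerable. The model sees only the calls, so your instrument offers no protection.

List each patient's missing, heterozygous and homozygous minor-allele fractions beside the estimate, and distrust large counts with little heterozygosity. Then refit with other bounds and starting values, comparing patient by patient. A homozygous sample that jumps is an artifact. A sample stuck at 4 with enough heterozygosity to support more clones is a reason to raise the bound.

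This advice rests on simulations in which the true maximum was known, so those refits matter for your data.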